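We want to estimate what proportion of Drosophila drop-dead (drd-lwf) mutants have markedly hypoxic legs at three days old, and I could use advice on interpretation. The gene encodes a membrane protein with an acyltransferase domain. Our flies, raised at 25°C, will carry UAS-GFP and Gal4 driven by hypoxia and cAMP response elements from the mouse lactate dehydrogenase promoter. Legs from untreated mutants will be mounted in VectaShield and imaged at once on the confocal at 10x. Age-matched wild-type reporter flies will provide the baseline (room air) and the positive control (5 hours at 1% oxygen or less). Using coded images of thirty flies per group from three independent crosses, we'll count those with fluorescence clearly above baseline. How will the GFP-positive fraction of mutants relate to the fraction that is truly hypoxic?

My first question is whether a hypoxic mutant could fail to switch on the reporter, since the positive control only tests wild-type flies. That would require drd loss to substantially disable Sima/HIF signalling or Gal4-driven expression. A membrane protein with an acyltransferase domain has no evident role in either, so I consider that unlikely. Exposing some mutants to the same low oxygen would be a simple confirmation, especially if none glow untreated.

I also wonder about GFP needing oxygen to mature. It needs very little, though, and legs of living flies in room air are unlikely to stay nearly anoxic. A bright positive control would further show that severe hypoxia allows detection with this handling.

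Could the cAMP element give false positives in sick flies? It mainly cooperates with the hypoxia elements, so I wouldn't expect it alone to push many legs clearly above baseline.

I therefore expect the GFP-positive fraction to approximate the fraction with marked, sustained leg hypoxia, provided the controls separate clearly. Because GFP accumulates and persists, it reflects the preceding hours to days and will miss mild or very recent episodes. Few or no positives would mean that marked hypoxia is uncommon in these legs at three days.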